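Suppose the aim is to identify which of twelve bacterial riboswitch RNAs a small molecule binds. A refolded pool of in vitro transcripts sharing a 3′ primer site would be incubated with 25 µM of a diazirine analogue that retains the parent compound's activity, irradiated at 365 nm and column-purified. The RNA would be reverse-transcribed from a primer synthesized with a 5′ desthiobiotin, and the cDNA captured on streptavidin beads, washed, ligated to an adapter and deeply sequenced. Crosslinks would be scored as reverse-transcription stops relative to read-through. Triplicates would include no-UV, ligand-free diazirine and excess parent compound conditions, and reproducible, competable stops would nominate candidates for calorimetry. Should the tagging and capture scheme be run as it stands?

The first thing to settle is what your tag selects. In many photoaffinity experiments it sits on the probe and enriches crosslinked molecules. Yours sits on the primer, so it recovers stopped and full-length cDNA alike. That suits your score, which needs read-through as its denominator, but it means crosslinks must be visible without enrichment.

Enrichment matters most when a target is rare within a transcriptome, whereas you have only twelve RNAs. If a million reads reach a position and the background stop rate is 0.5%, you get 5,000 stops with counting noise of about 70. A crosslink that stops another 0.2% adds 2,000. Replicate variation will probably set the real limit, and your triplicates measure it. A binder that crosslinks very poorly could be missed, but that limits what a negative means without undermining your nominations.

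The chemistry also comes in a workable order. The tagged primer arrives after irradiation and purification, so it cannot disturb binding or be hit by the diazirine. Its 5′ tag leaves the cDNA's 3′ end free for ligation. Desthiobiotin binds streptavidin reversibly, but it ordinarily holds through washing without competing biotin, and every cDNA carries the same tag.

Unextended primer will be captured too and may yield empty adapter products. These cost reads, but they are recognizable and do not enter the ratio, and such a small pool leaves depth to spare. The shared primer site makes only stops very close to it ambiguous, since longer cDNAs contain identifying sequence.

Finally, RNA structure and ligation preferences will distort raw stop frequencies, but you compare the same position across conditions. The no-UV samples reveal intrinsic stops, the ligand-free diazirine reveals general photochemical background, and the parent compound tests competition. Calorimetry then tests binding independently.

Yes, run the tagging and capture scheme as it stands.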